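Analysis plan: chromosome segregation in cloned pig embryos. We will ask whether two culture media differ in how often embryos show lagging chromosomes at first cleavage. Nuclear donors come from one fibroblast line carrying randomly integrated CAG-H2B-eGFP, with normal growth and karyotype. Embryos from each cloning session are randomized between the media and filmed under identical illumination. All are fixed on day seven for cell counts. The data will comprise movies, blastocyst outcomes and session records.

Every embryo is fixed on day seven, so this experiment produces no piglets. That matters because strong CAG-driven H2B-eGFP is associated with severe neurodegeneration in pigs at three to five months of age, probably through excess fusion protein. A project raising animals would call for a dimmer reporter expressed from the endogenous beta-actin locus. These embryos never form a nervous system, so we will use the existing donor line and analyze the experiment in the standard way.

1. An observer blinded to medium will score each first division for the presence of a lagging chromosome.
2. We will report uncleaved embryos and unscorable movies separately for each medium, so that exclusions remain visible.
3. We will fit a logistic regression with medium as the predictor and cloning session as a blocking factor, and report the odds ratio with its 95% confidence interval.
4. Blastocyst formation and cell number will be secondary outcomes.

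Both groups share the reporter and light exposure, so a difference will be read as an effect of medium under these imaging conditions.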